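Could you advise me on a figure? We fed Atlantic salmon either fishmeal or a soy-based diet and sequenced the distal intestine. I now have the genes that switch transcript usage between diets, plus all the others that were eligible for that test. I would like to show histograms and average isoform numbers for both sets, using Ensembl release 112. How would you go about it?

Report genes with ten transcripts separately, as a percentage of each set, and leave them out of both averages. That release appears to go no higher, which you should verify by tallying the complete GTF before plotting. A pipeline cap is the likely but unproven reason, so mark your last bar "≥10". Plain averages would miss any discarded isoforms and probably shrink your contrast. Explain in the legend that your averages cover only genes under ten, because dropping the others lowers them without any guarantee of less bias. Keep every eligible gene in the diet analysis itself.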